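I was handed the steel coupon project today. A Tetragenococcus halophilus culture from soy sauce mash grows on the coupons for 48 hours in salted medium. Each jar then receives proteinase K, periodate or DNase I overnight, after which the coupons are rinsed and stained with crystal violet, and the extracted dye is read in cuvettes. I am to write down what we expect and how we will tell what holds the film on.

Steel or plastic, my signal reflects both biomass and dye uptake, so I shouldn't predict three decreases. Protease and periodate could darken the coupons, perhaps by loosening cells that stay attached. DNase alone might lighten them, because DNA can support a two-day film and salty spent medium needn't stop the enzyme. The evidence is slim, so I'll test both directions. I'll divide each treated reading by its complete-buffer control, subtracting the matching cell-free coupon from each first. A ratio below one implicates the target. Above one, I'll count attached cells before claiming growth.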